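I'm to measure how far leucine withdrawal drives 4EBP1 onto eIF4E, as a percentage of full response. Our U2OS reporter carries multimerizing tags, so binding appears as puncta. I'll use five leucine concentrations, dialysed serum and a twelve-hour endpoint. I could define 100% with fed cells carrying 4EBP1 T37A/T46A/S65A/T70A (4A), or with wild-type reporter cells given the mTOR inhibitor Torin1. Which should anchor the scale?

Leucine carried in with the serum is what anyone would ask about first, but ours will be dialysed.

The weaker point is that one anchor gets its value from what a modification is intended to do. An influence that has been turned down is easily recorded as eliminated, and every number measured against it inherits the gap. I'm reminded of speech experiments in which software is told to remove all the variability from a speaker's heard vowels. A good part can survive, probably because tracking is imperfect, so the delivered signal has to be measured.

The mechanism is unrelated, but four alanines are my software setting, and any grip that mTORC1 keeps is the surviving variability. That would hold the fed 4A score down. With too small a denominator, I'd overstate each response, and might call partial inhibition complete or get values above 100%.

So I'll anchor on Torin1-treated wild type. The 4A reporter can still gain puncta when mTORC1 is inhibited, probably through additional sites, and I can't assume that it's always on. Not all labs agree, so I'll check ours with and without drug. I'll start with 50 nM for twelve hours and count cells with more than ten puncta within matched brightness bins, expecting roughly 70–90% of inhibited wild-type cells to qualify. If we also want a drug-free anchor, I'll mutate all the 4EBP1 serines and threonines to alanine, and verify that it scores just as high untreated as treated.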